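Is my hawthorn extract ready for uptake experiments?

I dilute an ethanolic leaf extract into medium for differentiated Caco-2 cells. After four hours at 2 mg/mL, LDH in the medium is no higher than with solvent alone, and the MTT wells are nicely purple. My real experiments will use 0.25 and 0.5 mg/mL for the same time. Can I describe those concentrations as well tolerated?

Measure LDH at 0.25 and 0.5 mg/mL themselves, within a twofold series from about 0.03 to 2 mg/mL. Such extracts can damage membranes at middle doses while appearing harmless four to eight times higher, perhaps because the damaging hydrophobic compounds fall out of solution. Purple wells won't settle it, as leaking cultures can still reduce MTT for hours.

Dilute in ethanol first so every well receives equal solvent, and include vehicle and full-lysis controls. At four hours, work out 100 × (treated − vehicle) / (lysis − vehicle). Go up the series and stop at the first value over 10%. Only tested doses beneath it count as tolerated, whatever happens higher up. If the bottom dose fails, extend downward.

Check solubility too, by reading cell-free mixtures at 370 nm before and after a short, gentle spin. A growing percentage loss signals precipitation. Spike lysate with extract to look for assay suppression, and recheck LDH in your eventual uptake wells.

Support for this pattern is thin, so hawthorn may behave conventionally. One plate should show you.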